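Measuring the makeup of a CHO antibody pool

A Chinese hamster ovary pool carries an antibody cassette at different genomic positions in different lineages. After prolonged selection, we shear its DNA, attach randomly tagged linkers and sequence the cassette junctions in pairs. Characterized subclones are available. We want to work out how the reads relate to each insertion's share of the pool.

Every molecule from one insertion carries the same flank. Reference mismatches therefore strike its reads together, and a 95% BLAT identity cutoff can erase even the largest lineage. Hence, filter on mapping quality and intact junctions, and confirm that known subclones survive, since evidence across cell lines is thin.

Next, N molecules spread over L equally likely shear lengths occupy about L(1 − exp(−N/L)) lengths. This plateaus at L, so dominant lineages are undercounted, and statistical correction can still fall short. Random tags offer far more possibilities. Therefore, share equals a site's distinct tags divided by their sum over sites. Raw reads provide a useful cross-check.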